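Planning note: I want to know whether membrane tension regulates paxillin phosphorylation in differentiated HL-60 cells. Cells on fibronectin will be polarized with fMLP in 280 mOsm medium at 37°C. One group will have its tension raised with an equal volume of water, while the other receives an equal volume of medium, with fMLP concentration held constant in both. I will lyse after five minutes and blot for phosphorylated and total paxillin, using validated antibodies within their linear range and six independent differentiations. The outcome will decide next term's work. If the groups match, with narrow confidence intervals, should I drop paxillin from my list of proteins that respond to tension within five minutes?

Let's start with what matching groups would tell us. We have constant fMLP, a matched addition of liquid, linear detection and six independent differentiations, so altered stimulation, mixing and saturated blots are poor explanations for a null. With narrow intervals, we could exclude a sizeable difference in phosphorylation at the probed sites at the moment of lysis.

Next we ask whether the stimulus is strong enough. We are going from 280 to 140 mOsm, but osmolarity is what we control and tension is what we care about. Cells can unfold surface reserves and shed solutes, so one need not track the other. If tension stays put, even a highly responsive protein gives matching groups with narrow intervals.

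Reasoning cannot tell us where that buffering ends. What limited experimental evidence suggests about these cells is that, once polarized by chemoattractant, they can tolerate halved osmolarity with no detectable tension increase, whereas dilution to roughly 70 mOsm can produce one. Findings are mixed across labs, so neither dose can be taken on trust in our preparation.

We should keep paxillin on the list, because there is a real risk that this experiment never applies the intended stimulus. Let's measure tether force in individual cells before and after several dilutions between 140 and 70 mOsm, holding fMLP constant, and run the six differentiations at the gentlest one that clearly raises it. Severe dilution disturbs much besides tension, so any paxillin change should then be confirmed by stretching the substrate.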